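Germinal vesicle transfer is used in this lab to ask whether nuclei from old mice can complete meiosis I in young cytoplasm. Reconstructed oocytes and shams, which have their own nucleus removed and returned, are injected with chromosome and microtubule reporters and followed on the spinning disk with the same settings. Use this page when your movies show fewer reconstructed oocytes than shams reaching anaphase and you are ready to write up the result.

1. Check filmed shams against our normal incubator maturation rate, because a shortfall signals imaging or handling stress. Continue even if they pass, since reconstructed oocytes may suffer under settings that shams withstand.
2. Leave half of each group unfilmed in subsequent batches, still injecting reporters, so that only imaging changes.
3. Count polar bodies in all groups simultaneously, then prepare spreads, because extrusion can happen without segregation.
4. Blame the transfer alone only for the gap between unfilmed groups. More movies cannot settle this, because any sensitivity to imaging would recur every night.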